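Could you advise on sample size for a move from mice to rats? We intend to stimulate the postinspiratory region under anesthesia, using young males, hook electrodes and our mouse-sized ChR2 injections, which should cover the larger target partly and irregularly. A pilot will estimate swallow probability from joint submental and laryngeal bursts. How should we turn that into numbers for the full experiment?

Any power calculation inherits your definition of an event, and yours infers a coordinated act from muscle activity while stimulating an incomplete population. Circuits driven that way may produce a disorganized version of the act, which a simple detector accepts.

In anesthetized mice, sparse, uneven ChR2 in this region need not abolish submental activity. It can evoke bursts on both channels with the laryngeal peak first, restricted to the pulse and lengthening with it, possibly because the swallow generator is only partly engaged. That is provisional in mice and only a suspicion in rats. If your irregular coverage does the same, though, the pilot will overstate the yield of swallows, and you may plan too few animals.

Let the pilot settle it. Establish normal peak order in each rat with water, then try five pulse lengths, starting with the mouse range of 40 to 200 ms. Real swallows should keep the water-evoked order, outlast short pulses and hold their duration. Put reversed, pulse-tracking bursts in a category distinct from swallows and laryngeal activation, and compare their occurrence with blind cell counts on each side. Then size the experiment from confirmed swallows alone, allowing for rats that give only the imitation.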